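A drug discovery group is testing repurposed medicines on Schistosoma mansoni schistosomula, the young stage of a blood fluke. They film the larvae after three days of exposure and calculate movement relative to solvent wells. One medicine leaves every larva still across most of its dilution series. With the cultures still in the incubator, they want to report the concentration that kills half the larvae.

Test those larvae with an independent live/dead stain before fitting a lethal concentration. Still larvae equal paralysed larvae plus dead larvae, and filming measures only that sum. Neither total stillness nor a low IC50 separates the terms. Juvenile liver flukes can survive days of immobility at about a thousand times their motility IC50, although schistosomes need their own validation. Check fluorescein diacetate and propidium iodide on live and killed controls, then calculate viability as 100 × green-only larvae / larvae examined. Until then, report motility inhibition, with survival "not determined".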